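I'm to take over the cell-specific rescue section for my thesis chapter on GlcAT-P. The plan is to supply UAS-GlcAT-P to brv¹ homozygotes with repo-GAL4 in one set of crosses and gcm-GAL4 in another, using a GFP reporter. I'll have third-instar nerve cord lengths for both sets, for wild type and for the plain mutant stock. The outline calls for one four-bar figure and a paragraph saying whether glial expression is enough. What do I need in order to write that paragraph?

Each rescue measurement will come from a larva that received a driver chromosome, a reporter and a cDNA through the same set of crosses. The plain stock has none of them, so the four bars cannot isolate what the cDNA does. This matters a great deal for repo-GAL4, since one copy of that chromosome makes the brv¹ cord nearly 50% longer. Shortening of roughly 180 µm could be swallowed up, and I would write "no effect."

My first job is to give each driver its own baseline. I need brv¹ homozygotes with one copy of that exact driver chromosome and the same reporter, without UAS-GlcAT-P. I'll do this for gcm-GAL4 too, so that I needn't assume anything about it.

Next, I'll collect baseline and rescue larvae together, matched for stage and imaged the same way. I'll reject Tubby larvae, because Tb¹ lessens cord elongation in the mutant. I also want mutants with UAS-GlcAT-P alone, to see whether it leaks.

For each driver, I'll call the baseline mean D and the rescue mean R, with W for wild type. The main result will be D − R and its confidence interval, followed by the fraction rescued, (D − R)/(D − W).

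Then I have to choose my wording. I shouldn't expect a normal cord from repo-GAL4 driving GlcAT-P, as that combination doesn't produce one. If I find partial shortening, it might only reverse the length that the driver added, so I'll describe it as shortening relative to driver-carrying mutants. Since gcm-GAL4 is also active in hemocytes, I'll attribute any rescue there to gcm-GAL4-expressing cells as a whole.

I'll set up the missing crosses this week, redraw the figure with each rescue group beside its own baseline, and write the paragraph from those paired bars.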